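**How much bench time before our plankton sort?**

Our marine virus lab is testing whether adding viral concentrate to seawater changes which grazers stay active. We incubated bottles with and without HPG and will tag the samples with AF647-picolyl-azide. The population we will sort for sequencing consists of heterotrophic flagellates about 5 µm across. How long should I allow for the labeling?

Most people would try the standard 30-minute click, and that is the right choice here. The case for six hours under argon with 0.1 µM dye arises when you sort free virions, whose faint signals can vanish into instrument noise. Your targets are 5 µm cells with vastly more protein to label, and adding viruses to the bottles doesn't change that. React for half an hour, wash and counterstain. Set your gate above no-HPG cells treated the same way, which will also show any chlorophyll spilling into the AF647 channel.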